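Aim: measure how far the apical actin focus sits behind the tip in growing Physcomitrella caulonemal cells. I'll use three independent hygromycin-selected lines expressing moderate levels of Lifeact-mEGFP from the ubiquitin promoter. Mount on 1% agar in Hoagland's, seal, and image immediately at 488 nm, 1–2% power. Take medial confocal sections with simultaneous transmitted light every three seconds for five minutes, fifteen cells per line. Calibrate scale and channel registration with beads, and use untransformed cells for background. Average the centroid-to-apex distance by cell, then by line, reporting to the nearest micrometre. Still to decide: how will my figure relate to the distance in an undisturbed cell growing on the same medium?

Your signal begins with Lifeact binding actin, which at high expression can stabilise filaments and slow growth. To matter here, it would have to move the average focus by around a micrometre, a large share of its distance from the apex. That is unlikely with moderate expression in normally growing cells, and your three lines would help expose a dose effect.

Mounting could also stall a tip and disperse its focus, but your movies reveal that. At roughly 20 micrometres per hour, a healthy caulonema advances one to two micrometres during a recording, enough to confirm growth in transmitted light. Five minutes sealed on nutrient agar at low laser power should disturb it little.

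Finally, a medial section misses some fluorescence as the focus wanders out of plane. That mostly changes brightness, with little effect on the average position along the cell. Simultaneous, registered channels should keep the remaining error to a few tenths of a micrometre.

For steadily extending cells, I expect your figure to match the undisturbed distance to within the micrometre precision you are reporting, with no correction needed.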